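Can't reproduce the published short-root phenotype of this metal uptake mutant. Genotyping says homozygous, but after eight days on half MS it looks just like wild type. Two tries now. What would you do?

I'd lower the supply of the relevant metal. Half MS contains about 50 µM iron, 50 µM manganese and 15 µM zinc, often enough for other transporters to cover for the missing one.

Make the medium from stocks with that metal at normal, one tenth and zero added. Agar can supply enough to hide a phenotype, so use a purified grade or wash it with EDTA and rinse thoroughly. For iron, add a treatment with 50 to 100 µM ferrozine. Grow both genotypes side by side on three or four vertical plates per treatment, mark the root tips on day four, and measure through day fourteen. If wild type looks untroubled at zero, you probably haven't achieved deficiency.

The next suspect is another difference from the published conditions, especially sucrose, pH, MES or light. Ask the authors for their exact MS and agar products, since these affect metal availability, and include their recipe in the same run. Premixed MS can contain citrate, which can alter seedling iron and zinc, so if only their product gives short roots, ask the supplier about citrate and test that amount in your own medium. Seed reserves can also mask early defects, so use seed from parents grown together.

If there is still no difference, check the allele and wild-type background, and run RT-PCR if it is an insertion line, because homozygous insertions can leave functional transcript. Then try the authors' seed or a second allele, and measure tissue metals, which can differ even when root length doesn't.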